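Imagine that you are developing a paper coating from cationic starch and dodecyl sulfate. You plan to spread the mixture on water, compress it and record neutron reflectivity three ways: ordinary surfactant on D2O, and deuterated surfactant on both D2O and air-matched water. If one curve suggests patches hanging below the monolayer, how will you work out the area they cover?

Fit one coverage first, then free each curve's coverage in turn, allowing zero. Here is why. In spread hyperbranched polyethylene imine/dodecyl sulfate films at 40 mN/m, deuterated surfactant on D2O resolves no patches, while the other two combinations jointly give about 40%. The cause remains open. If starch behaves similarly, one coverage would force patches onto a curve that doesn't support them. Try separating a curve only when freeing it clearly helps and other plausible polymer profiles and proton exchange fractions cannot rescue the shared fit. Claim an isotope effect only after ellipsometry on repeat films confirms it.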